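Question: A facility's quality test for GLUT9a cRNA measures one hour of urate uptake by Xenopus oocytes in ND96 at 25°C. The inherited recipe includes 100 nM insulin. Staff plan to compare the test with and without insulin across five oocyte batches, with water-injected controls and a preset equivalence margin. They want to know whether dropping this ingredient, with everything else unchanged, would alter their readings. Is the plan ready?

Model answer: A hormone is being tested through the host's native pathway in a maintenance saline. Such a medium can mute a response, which misleads anyone who takes the result as the protein's capacity for regulation. Indeed, ND96's 2 mM K⁺ can mask severalfold stimulation of GLUT9a by insulin, probably by damping the oocyte's signalling.

That masking may well occur here, but it causes an error only if the conclusion is carried beyond the buffer. The staff are asking what insulin contributes to a test that will continue to run in ND96. If it contributes nothing appreciable there, that is the correct answer. The plan is ready, and they should run it in ND96 and drop insulin if the readings prove equivalent.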